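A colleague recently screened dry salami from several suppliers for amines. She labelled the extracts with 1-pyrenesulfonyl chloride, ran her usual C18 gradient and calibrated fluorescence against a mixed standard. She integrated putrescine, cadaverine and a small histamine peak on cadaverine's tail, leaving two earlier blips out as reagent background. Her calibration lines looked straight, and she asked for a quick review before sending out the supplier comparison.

The comparison should wait until those blips are identified. Unlike linear polyamines, which give single peaks, histamine can give three that lie far apart. All have the doubly labelled mass and fluoresce as excimers, so extra peaks need mean neither background nor an unfinished reaction. Straight calibration lines do not settle the matter, because the chosen peak could hold a different fraction of the histamine in salami than in standards.

She should inject histamine by itself at a few concentrations and inspect the full run beside a reagent blank. Reagent background will appear in the blank, while histamine products will grow with concentration and emit near 486 nm. This check matters all the more because the splitting rests on sparse evidence.

The peak on cadaverine's tail also needs attention, as it may be raising her cadaverine figures. She should alter the gradient to achieve a resolution of at least 1.5, reinject, and add together all confirmed histamine areas in every standard and extract.

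Finally, she should test recovery and compare slopes in spiked salami and pure standards, switching to standard addition before extraction if they differ.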